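A neuroscientist seeing normal calcium responses in an axon would assume that the neuron fires normally. In fly memory neurons expressing the channel NaChBac for several days, however, those responses can persist with almost no spikes, probably because slow depolarisations also let calcium in. Any signal with two possible sources can stay steady when one fails, however often you measure it.

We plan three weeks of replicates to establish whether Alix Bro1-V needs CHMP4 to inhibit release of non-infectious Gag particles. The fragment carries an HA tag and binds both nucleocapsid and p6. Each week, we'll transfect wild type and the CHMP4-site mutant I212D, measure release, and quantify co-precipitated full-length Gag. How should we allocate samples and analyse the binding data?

Before counting replicates, ask whether the measurement can distinguish its sources.

| Fly neurons | Pull-down |
|---|---|
| Axonal calcium | Recovered full-length Gag |
| Spiking | Nucleocapsid contact |
| Probable slow calcium entry | p6 contact |
| Counting spikes directly | Testing Gag lacking p6 |

Averaging the planned samples would only increase confidence in a misleading result. The mutant would appear to retain its hold on Gag, leaving CHMP4 as the apparent sole explanation.

The particular fact to learn is that Bro1-V I212D binds full-length Gag but shows no detectable binding once p6 is deleted. Lost nucleocapsid binding could thus explain why it scarcely inhibits.

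Allocate six pull-downs to each week: wild type and mutant against full-length, p6-deleted and nucleocapsid-deleted Gag. Check inputs, and compare mutant with wild type separately for each target, without pooling targets or treating band intensity as affinity. If the nucleocapsid contact is lost along with CHMP4 binding, report both losses and leave open which one relieves inhibition.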